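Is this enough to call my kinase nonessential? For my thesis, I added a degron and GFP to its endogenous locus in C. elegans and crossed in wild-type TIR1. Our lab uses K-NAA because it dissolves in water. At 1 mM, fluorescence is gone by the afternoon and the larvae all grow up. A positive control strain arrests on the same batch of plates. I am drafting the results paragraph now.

**Accepted answer:** The usual first move is to increase K-NAA and trust the result if the worms still grow. That leaves the main gap open, because a protein can seem unnecessary even on 4 mM K-NAA yet prove essential on IAA. Rapid loss of fluorescence does not exclude this. Your positive control shows that the plates work, but the more effective auxin varies by target. Nobody knows how common such disagreements are.

Pour one batch containing 4 mM IAA and another containing 4 mM K-NAA. Pair the first with 1% ethanol plates, assuming a 400 mM stock, and the second with ordinary plates. Test your kinase strain and its TIR1-only parent on all four, with at least 100 synchronized larvae apiece. Count stages every day for four days and look for malformed gonads. Wait at least two hours before checking GFP in multiple tissues.

Reproducible arrest on just one auxin establishes a need, provided the controls thrive. If depleted animals develop normally on both, write "no requirement detected," and use a null mutant to support anything stronger.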